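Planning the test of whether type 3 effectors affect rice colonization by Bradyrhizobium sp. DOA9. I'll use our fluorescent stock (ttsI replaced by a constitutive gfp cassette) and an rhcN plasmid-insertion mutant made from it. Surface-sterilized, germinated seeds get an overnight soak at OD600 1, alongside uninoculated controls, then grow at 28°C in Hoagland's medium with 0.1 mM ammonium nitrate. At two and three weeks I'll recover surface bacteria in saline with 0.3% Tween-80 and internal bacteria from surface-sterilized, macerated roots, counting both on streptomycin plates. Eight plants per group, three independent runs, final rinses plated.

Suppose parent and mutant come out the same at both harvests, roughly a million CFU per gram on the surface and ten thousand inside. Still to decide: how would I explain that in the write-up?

The handling steps could blur a difference. A dense overnight soak may mask small attachment defects, and surface sterilant can kill some internal bacteria. Both apply equally to the two strains, however, and neither is likely to erase a large difference that persists for weeks.

The fluorescent label matters much more, because its cassette replaces ttsI. In bradyrhizobia, TtsI is the activator that binds tts boxes and turns on the secretion apparatus and effector genes. The parent is therefore already expected to lack type 3 secretion, and disrupting rhcN removes the ATPase from a system that is essentially unexpressed. Whether rice exudates supply an inducer hardly matters, since that signal acts through NodD and TtsI. Adding flavonoids would not rescue it. A meaningful comparison would require substantial TtsI-independent secretion, which there is no reason to assume.

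Equal counts are thus expected whether or not effectors influence colonization. The write-up can say that a ttsI deletion strain reaches about a million CFU per gram on roots and ten thousand inside, and that additionally disrupting rhcN has no detectable effect. It cannot say that effectors make no difference, since an intact system might raise or lower those numbers.

The experiment should instead compare true wild-type DOA9 with an rhcN mutant made in that background, ideally with a complemented strain. Any gfp and selection marker should sit at a neutral site, and expression of a tts-box gene should be confirmed on rice roots. The existing stock can serve as an additional secretion-deficient control.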